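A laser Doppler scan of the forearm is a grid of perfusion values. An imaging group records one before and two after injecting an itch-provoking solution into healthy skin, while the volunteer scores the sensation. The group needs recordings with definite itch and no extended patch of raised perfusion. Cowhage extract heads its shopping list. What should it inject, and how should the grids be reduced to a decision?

Start from what brightens a pixel. Near the needle, local reactions raise perfusion. Farther out, it rises through an axon reflex in mechano-insensitive C-fibres. Thus, approximately:

Measured area = local patch + surrounding reflex area.

Those fibres branch widely, so even sparse recruitment can make the second term dominate. Itch can travel in mechanosensitive fibres alone, so the second term can vanish while itch remains.

Recruitment requires that an agent both reach an ending and excite it. Cowhage spicules apparently fail the first condition. Injection removes that protection, and the area grows about tenfold. An injectable must therefore fail the second condition, as β-alanine (8.9 mg/mL) and BAM8-22 (0.04 mg/mL) largely do. Give 50 µL of either in synthetic interstitial fluid, pH 7.4. Any histamine released by this little BAM8-22 adds mainly to the first term.

Estimate area as pixels above baseline noise × pixel area, taking the maximum over the 1.5- and 3.5-minute scans. The local term is around 1 cm² or less, which supplies a starting threshold. The depth argument is inferred, so confirm the separation with pilot, vehicle and histamine injections.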